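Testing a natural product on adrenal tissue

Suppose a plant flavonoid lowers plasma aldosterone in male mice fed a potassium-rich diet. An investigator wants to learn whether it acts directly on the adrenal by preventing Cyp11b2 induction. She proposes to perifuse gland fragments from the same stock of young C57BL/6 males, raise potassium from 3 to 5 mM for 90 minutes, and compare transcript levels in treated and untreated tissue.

Finding no difference, she might wrongly dismiss a direct action. Male fragments show no detectable Cyp11b2 induction at 5 mM, so even a perfect blocker would have no rise to prevent. Female fragments respond with roughly a doubling. The feeding response gives no warning of this, because dietary potassium appears to raise aldosterone similarly in both sexes.

The sound approach is to establish induction first, without inhibitor, testing females beside the males. Quarter each animal's adrenals separately and equilibrate them at 3 mM K+. Expose one gland to 5 mM for 90 minutes while the other stays at baseline. Express the result as 2^(−ΔΔCt), where ΔΔCt is the stimulated gland's reference-normalized Ct minus its partner's. A doubling corresponds to about −1. If every animal is flat, the preparation needs attention.

Stronger or longer stimulation might work in males, but this has not been established. If only the females respond, she should test the flavonoid in females, with vehicle for comparison and 10 nM tacrolimus as the positive control for inhibition.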